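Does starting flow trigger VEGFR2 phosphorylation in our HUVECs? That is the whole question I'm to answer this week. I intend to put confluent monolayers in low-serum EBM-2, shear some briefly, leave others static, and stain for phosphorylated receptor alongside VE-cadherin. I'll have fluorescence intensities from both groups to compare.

VEGFR2 and EBM-2 together make me stop and think about the medium. It matters when someone silences the receptor and asks whether cells still align and elongate: the defect appears in M199 and is absent in EBM-2. For that question I would run both.

Here, though, I'm silencing nothing and scoring no shape change. My readout is phosphorylation, and shear does trigger VEGFR2 phosphorylation in EBM-2. The medium therefore suits the job, and an M199 arm would answer something I haven't been asked.

What I need is ordinary care. Static and sheared slides should share a donor, a medium change and the same handling. I'll fix them promptly, stain them together, keep the microscope settings constant, and compare intensities across independent runs.

My conclusion will concern phosphorylation only. A brighter signal would not show that the receptor is needed for alignment, since EBM-2 is exactly where phosphorylation occurs without knockdown impairing that response. I'll run the experiment in EBM-2 as planned.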